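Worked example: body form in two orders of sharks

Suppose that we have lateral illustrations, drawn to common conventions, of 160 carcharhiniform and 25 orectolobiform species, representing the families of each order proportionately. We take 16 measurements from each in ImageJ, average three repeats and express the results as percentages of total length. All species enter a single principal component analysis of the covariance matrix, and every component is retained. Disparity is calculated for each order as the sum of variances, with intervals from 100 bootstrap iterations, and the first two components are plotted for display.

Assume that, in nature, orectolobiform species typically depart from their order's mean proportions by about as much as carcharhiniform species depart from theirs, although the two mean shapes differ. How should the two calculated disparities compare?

The most conspicuous concern is the imbalance between 160 and 25 species. Ranges and convex hulls grow as species are added, so the carcharhiniforms may well cover more of the plot. A sum of variances, however, is essentially the average squared distance of species from their own group's mean. With the usual n − 1 denominator, its expected value does not grow with sample size. Bootstrapping lowers the mean estimate by a factor of (n − 1)/n, or 4% for the orectolobiforms and 0.6% for the carcharhiniforms. That difference is minor beside the sampling uncertainty of 25 species, where including one unusual form, such as the long-tailed zebra shark, can noticeably move the estimate.

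The larger order will also have more influence on the orientation of the principal components. If only the first few were used, variation peculiar to the orectolobiforms could be discarded. Here every component of the covariance matrix is retained, so the analysis merely centres and rotates the data, preserving all distances. Each order's sum of variances is exactly what the 16 original percentages would give. The difference between the mean shapes affects the axes but contributes nothing to either within-order variance.

Drawing and measurement errors add some variance, but would have to be both substantial and unequal between orders to distort the comparison. Common drawing conventions and averaged measurements make that unlikely.

The two calculated disparities should therefore be about equal, probably with overlapping bootstrap intervals. The orectolobiform interval should be wider, by roughly 2.5 times (the square root of 160/25) if the distributions have similar shapes. Clouds that differ in position or outline on the two-component plot are entirely compatible with that result.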